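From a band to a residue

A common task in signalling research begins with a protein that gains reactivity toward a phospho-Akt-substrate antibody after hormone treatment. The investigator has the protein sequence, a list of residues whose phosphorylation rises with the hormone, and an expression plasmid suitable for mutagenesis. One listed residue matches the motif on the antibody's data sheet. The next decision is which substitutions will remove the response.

Count every responsive site with basic residues just upstream. The advertised motif specifies arginines at −3 and −5, but binding can occur without the latter, notably at PKA-type sites. One perfect match can thus accompany several detected sites.

Where several candidates exist, expect any single mutant to retain a band, perhaps a fainter one. Mutate them separately and together, measure phospho-signal per unit of recovered protein, and compare each hormone-induced increase with that of wild type. Extend the combination until induction reaches background. A single substitution can suffice when only one recognizable site is phosphorylated.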